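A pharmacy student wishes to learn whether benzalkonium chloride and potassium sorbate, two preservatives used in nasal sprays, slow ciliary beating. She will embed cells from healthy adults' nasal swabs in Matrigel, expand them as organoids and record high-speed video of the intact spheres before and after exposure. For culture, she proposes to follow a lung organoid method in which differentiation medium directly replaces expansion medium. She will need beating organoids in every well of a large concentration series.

**Question 1. What could leave her without usable recordings, and when would she see a warning?**

Her cultures could grow well and still have almost nothing to film. Lung organoids stay hollow as they expand, but nasal organoids mostly stay solid or open only a small, late lumen. Those that remain solid produce barely any visible motile cilia, and a preservative cannot be shown to slow a beat that is absent. My own suspicion is that cilia need the cavity, as the surface carrying them normally faces inward in Matrigel. Her warning would be a dish of thriving, solid spheres on the day she means to change medium.

**Question 2. What culture sequence would give her plenty of cilia?**

She should expand the organoids for ten days after passage. Next, she should enlarge their lumens with four days in Advanced DMEM/F-12 containing 1% each of HEPES, GlutaMAX and penicillin/streptomycin stocks, leaving out all growth factors and inhibitors. She should then differentiate them for 6–10 days in PneumaCult-ALI with 10 µM DAPT. During both of the later stages, the medium is replaced every other day. In lines from healthy donors, this gives dense, beating cilia in nearly every organoid.

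**Question 3. Should she adopt that sequence for the whole series straight away?**

No. A sequence can work without being an improvement on the simpler one, and laboratories do not all see the same outcome. She should divide a single passage of each line, giving a few wells the pretreatment and a few the direct switch. On days 10 and 14, counted from the removal of expansion medium, she should determine the fractions that are hollow and that beat. Every organoid counts, because choosing the liveliest would flatter either route. If pretreatment clearly yields more beating organoids, she should use it for all the preservative and vehicle wells. If the direct switch matches it, she should keep her original method.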